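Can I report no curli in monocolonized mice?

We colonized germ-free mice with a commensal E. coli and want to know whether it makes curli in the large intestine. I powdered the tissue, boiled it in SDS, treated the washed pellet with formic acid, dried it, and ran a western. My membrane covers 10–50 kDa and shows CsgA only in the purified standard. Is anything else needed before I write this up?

Your membrane omits the wells, where gut curli may still sit after one acid exposure. Give new pellets three cycles, each comprising fresh 90% formic acid (500 µL, in a hood), one hour at −80°C, and 24 hours in an acid-safe freeze-dryer. Transfer the intact gel and seek CsgA at 15–17 kDa and double that size. Staining restricted to wells, and absent from germ-free controls, warrants additional cycles.

This approach comes from Salmonella and is untested for E. coli, so compare equal aliquots given zero, one and three cycles for movement into bands.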